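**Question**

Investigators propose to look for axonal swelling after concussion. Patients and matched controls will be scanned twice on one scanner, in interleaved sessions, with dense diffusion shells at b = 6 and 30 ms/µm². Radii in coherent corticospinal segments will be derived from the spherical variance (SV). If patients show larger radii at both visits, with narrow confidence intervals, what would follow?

**Model answer**

Scanner drift is an unlikely explanation, since the groups are interleaved.

The weakness is that the confirmation shares every assumption of the original measurement. Such agreement makes an interpretation look safer than it is. Simulations of a cyclic peptide, for example, can repeatedly return the same incorrect shape because all face one barrier, which a different protocol may cross.

The shared assumption here is that only axons generate SV. Somas do cancel from it, but realistic glial processes do not, and in simulations they increase the radius. A glial response to injury might therefore be reported as axonal swelling. Only an increase in effective MR radius would follow.

The investigators should also derive the spherical-mean radius, which simulated glia usually inflate more. For one axonal compartment the two must match, however repeatable each is alone. They should test paired differences per segment in both groups, at a signal-to-noise ratio around 100, and sweep plausible diffusivities. Agreement would permit swelling as an explanation without proving it. A lasting offset would suggest unmodelled signal, possibly glial, and both radii should then be reported without attributing them solely to axons.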